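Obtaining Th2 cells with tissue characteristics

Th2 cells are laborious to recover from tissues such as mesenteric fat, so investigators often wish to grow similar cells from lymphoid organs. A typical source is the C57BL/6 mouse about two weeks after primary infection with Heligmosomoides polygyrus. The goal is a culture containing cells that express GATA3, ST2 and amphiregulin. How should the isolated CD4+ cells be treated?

Most people reach for anti-CD3/CD28, IL-4 and anti-IFN-γ. The result looks convincing because GATA3+ cells multiply vigorously, yet ST2 and amphiregulin are nearly absent. Supplementing with IL-33 does little, and ST2+ cells remain lower in both frequency and number than without polarization. Most of the inhibition comes from anti-CD3/CD28, as used for three days at 5 µg/mL plate-bound anti-CD3 and 2 µg/mL soluble anti-CD28. It might dampen ST2 within cells, or the responders might die or be overgrown.

The solution is effective regardless: omit all three polarizing components. Suspend total splenic and mesenteric node CD4+ cells at 0.5 million/mL in complete RPMI 1640 containing 10% FBS. Incubate for five days with 100 U/mL human IL-2 and 25 ng/mL IL-33.

Slightly more than half of the IL-4-expressing cells will display ST2. They partly resemble mesenteric fat Th2 cells, which does not prove they can reside in tissue. When quantity outweighs having a well-described population, include IL-25 and TSLP at 25 ng/mL apiece. Neither boosts yield singly, so add them together.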